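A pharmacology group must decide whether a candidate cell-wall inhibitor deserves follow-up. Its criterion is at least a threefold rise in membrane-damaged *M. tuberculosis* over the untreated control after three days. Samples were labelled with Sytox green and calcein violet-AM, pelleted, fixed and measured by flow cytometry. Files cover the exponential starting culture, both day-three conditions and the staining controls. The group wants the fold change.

The ratio depends heavily on its small denominator. Let d be the truly damaged fraction, and f the fraction of intact cells whose background Sytox crosses the boundary. Then:

Observed damage = d + f(1 − d).

Suppose d is 0.05 without drug and 0.40 with it, an eightfold rise. If quadrants from unstained cells make f equal to 0.3, the readings become 0.335 and 0.58. The rise shrinks to 1.7-fold, and the compound is rejected.

That error survives if a control with only two thirds live cells is blamed on dye entry or fixative. Both losses are small, and exponential cultures should give about 90–95% calcein-only and 0–5% Sytox-only.

To bring f near zero, enclose the starting culture's entire dual-stained live cluster, using unstained cells only for its calcein threshold. Define dead cells with the stained, heat-killed control. Then sum Sytox-only and double-positive fractions and divide treated by untreated. Use the same day's control, because ageing itself adds double-positives.

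The baseline is established only for H37Rv, so check yours with known live/killed mixtures. Claims of killing still require colony counts.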